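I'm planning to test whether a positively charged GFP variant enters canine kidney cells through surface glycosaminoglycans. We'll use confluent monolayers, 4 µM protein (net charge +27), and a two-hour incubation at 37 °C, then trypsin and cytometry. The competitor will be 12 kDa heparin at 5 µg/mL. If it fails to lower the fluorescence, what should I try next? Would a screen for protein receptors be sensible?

Count the binding sites on your competitor first. A long molecule with several sites, swamped by its ligand, can act as a scaffold for aggregation, so that it promotes one route inward while obstructing another.

Your chains are about 0.42 µM. That makes nearly ten proteins per chain, with room for about two, judging from heparin's charge of roughly 55. An unchanged or higher signal could send you hunting for a receptor that you don't need.

With homeodomains, too little long heparin can boost uptake severalfold, probably by endocytosis of large complexes, while an excess blocks it. I can only suspect this for your GFP, and another cationic peptide is inhibited even at low doses. Your next experiment should therefore be a titration: 0, 2, 5, 24, 72 and 150 µg/mL, which brackets the estimated balance point at 24. Measure light scattering on protein alone and at both ends, and leave any particles in when dosing. If aggregates are driving uptake, an enhancing dose should inhibit at 4 °C, compared with protein alone at that temperature, and a 20-residue fragment that forms no particles should give no enhancement.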